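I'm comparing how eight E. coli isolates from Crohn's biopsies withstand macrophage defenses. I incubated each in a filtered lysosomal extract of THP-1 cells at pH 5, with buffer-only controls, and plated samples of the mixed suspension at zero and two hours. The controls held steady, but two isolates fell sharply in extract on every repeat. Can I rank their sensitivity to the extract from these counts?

Your filtered extract contains no intact macrophages, so the bacteria have no cell to leave. With living cells kept under gentamicin, an isolate that exits alive dies in the medium and can be mistaken for one that is cleared. That calls for plating supernatant and lysate after a brief antibiotic-free period. Here you already sample the whole population.

Go ahead with your ranking. Divide each two-hour count by its starting count, normalize to the buffer control, and report the log reduction with its variation across repeats.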